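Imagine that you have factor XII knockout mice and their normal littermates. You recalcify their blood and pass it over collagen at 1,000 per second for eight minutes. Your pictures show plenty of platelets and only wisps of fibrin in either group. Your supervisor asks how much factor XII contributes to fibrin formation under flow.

You cannot answer yet, because your controls had almost no fibrin to lose. Add a collagen spot carrying immobilised tissue factor, titrated so that normal blood deposits fibrin mainly between minutes four and eight, and make it your main readout. Won't that bypass factor XII? It need not. Fibrin there can remain partly dependent on factor XII, so the absolute gap may widen. Calculate normal minus knockout coverage on each surface. Findings differ among laboratories, and mice may differ from humans, so first check that corn trypsin inhibitor, which blocks factor XIIa, lowers fibrin from normal blood on that spot.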